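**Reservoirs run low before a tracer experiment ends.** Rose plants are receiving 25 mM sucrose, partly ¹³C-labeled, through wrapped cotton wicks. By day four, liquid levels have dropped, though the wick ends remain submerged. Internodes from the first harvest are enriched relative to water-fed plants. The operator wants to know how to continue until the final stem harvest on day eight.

Most people would simply top up the tubes, and that is correct here. Refilling is insufficient when the feed contains 300 mM sugar or more, because crystals can form along even a wrapped wick and reduce delivery by an unknown amount. Those solutions should enter through a cut leaf rachis, the leaf's central stalk, kept immersed and recut after a week. This feed is only 25 mM, far below the roughly 200 mM working limit for wicks, so there is no reason to switch.

Refill with the same labeled solution, since plain water would dilute it. Keep the wick ends submerged, close the wrapping again, and service the water-fed plants on the same schedule.

On day eight, collect the internode bearing the target bud and its two neighbors. Calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is the sample's ¹³C:¹²C ratio. Read enrichment above the water-fed baseline as delivery to the stem. Any claim about import into buds requires sampling the buds too.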